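An electron microscopist would naturally assume that gold-linked antibodies which label a cell surface will also label the basement membrane beside it. They may scarcely mark it, probably because the bulky particles enter cross-linked matrix poorly. An intermediate antibody without gold can improve the labelling.

The general point is that a control in an open location shows that a reagent works, while leaving its reach untested.

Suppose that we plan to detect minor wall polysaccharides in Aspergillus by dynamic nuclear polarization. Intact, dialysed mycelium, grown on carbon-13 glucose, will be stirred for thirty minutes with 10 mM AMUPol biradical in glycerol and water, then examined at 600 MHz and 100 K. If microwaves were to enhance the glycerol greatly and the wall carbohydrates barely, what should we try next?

Success would again be confined to the place that is easiest to reach. Glycerol is the equivalent of the cell surface, and vouches for the radical and microwaves. The wall resembles the basement membrane, and its crowded, partly hydrophobic polymers probably keep the radical away. Minor polysaccharides would stay below the noise and might be declared absent.

The remedies differ, because no intermediate antibody can link this radical to its target. Nor does patience help, since mixing can leave the wall unenhanced whatever its duration. The next step is to grind the mycelium in the radical solution, using about 5 mg in 50 µL for 10–15 minutes.

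Pack the material while well hydrated, and judge it by the anomeric peaks at 99–105 ppm. A microwave on/off ratio near 30 and a buildup time of 3–5 seconds indicate good distribution, although these benchmarks rest on only one fungus. If the wall's enhancement remains low and its buildup slow, regrind.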